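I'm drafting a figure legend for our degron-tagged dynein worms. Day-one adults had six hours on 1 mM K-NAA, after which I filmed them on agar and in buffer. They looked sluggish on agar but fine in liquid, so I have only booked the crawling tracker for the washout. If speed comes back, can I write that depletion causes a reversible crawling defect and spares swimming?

That legend could declare swimming spared when it simply had not failed yet, and call the animals recovered just as they were getting worse in liquid. Behaviours can trail protein loss by very different intervals, and moving worms off K-NAA does not immediately replace their dynein.

Put swimming back into the schedule. Film both gaits at 0, 24 and 48 hours after transfer, with untreated worms of the same age, and quantify dynein each time.

To interpret those films, run a continuous exposure series of, say, 1, 3, 6, 10, 14 and 24 hours, offsetting the starts so that everyone is filmed at one age. If swimming first drops later than six hours, your observation at transfer was to be expected. If dynein remains low past that onset time, swimming may deteriorate even as crawling improves. Timings for other motors cannot substitute for this measurement.

Then give each gait its own conclusion. Should swimming stay poor while dynein is only partly restored, avoid calling the damage permanent, because swimming may just require more dynein.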